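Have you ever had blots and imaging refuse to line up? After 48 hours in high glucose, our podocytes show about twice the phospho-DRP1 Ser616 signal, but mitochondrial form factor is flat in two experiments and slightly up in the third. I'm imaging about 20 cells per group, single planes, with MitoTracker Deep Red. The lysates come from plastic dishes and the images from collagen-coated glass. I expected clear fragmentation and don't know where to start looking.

This mismatch is common, and I'd first suspect that you're comparing two different cultures. In order, I'd check these:

1. The substrates may change the response, since collagen affects podocyte adhesion and signalling. Blot and image cells from the same plating on collagen-coated glass, matching confluence and differentiation.

2. The imaging may miss a shift. Single planes cut tubules, crowded fragments merge, and 20 cells is a small sample. Take stacks at about 0.3 µm steps for 50 cells per group in each of three experiments, and measure branch length too.

3. MitoTracker loading depends partly on membrane potential, so depolarised fragments can drop below threshold. Fixed TOM20 staining avoids that.

4. Both results may be right. Ser616 phosphorylation doesn't guarantee fission, and fusion can compensate. Normalise to total DRP1, then check OPA1, MFN2 and DRP1 recruitment to mitochondria.

Today, overlay your masks on the raw images to see whether fragments are being lost or joined. Control podocytes usually have tubules, but if yours have dots scoring near 1, form factor can barely fall and budding during fission may even raise it. In that case, compare mitochondrial size, ideally by electron microscopy.

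Then run one matched experiment with TOM20 at 6, 24 and 48 hours, including a mannitol osmotic control and a lysate from plastic. Add 10 µM FCCP for 30 to 60 minutes as a positive control. If your analysis detects that fragmentation but glucose stays flat, report increased phosphorylation without net fragmentation.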